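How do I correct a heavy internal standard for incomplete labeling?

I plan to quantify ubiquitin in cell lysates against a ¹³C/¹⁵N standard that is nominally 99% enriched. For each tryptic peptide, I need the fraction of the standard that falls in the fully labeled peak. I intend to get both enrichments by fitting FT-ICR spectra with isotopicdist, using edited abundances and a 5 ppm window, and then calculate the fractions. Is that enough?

Editing isotopicdist and matching at 5 ppm is common, but near full labeling its peptide masses can err by more than that, and so wide a window can select the wrong enrichments for your correction.

Simulate 100% labeling first. The lightest peak belongs at the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Cross-check 99% centroids against js-emass. If either differs by roughly 1 ppm or more, use js-emass and retest. Fit both enrichments at 1 ppm on equally accurate spectra, then calculate each fraction as (¹³C fraction)^carbons × (¹⁵N fraction)^nitrogens.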